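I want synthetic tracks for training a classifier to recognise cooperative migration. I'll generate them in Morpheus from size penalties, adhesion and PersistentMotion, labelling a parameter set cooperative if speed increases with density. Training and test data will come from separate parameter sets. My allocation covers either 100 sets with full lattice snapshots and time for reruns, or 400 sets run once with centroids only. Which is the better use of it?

Leakage between training and test data is the first thing most readers will raise, but your split by parameter set addresses it. Think instead about how the labels are earned. You infer cooperation from ease of movement through a crowd, in a system where staying in one piece is optional. Wherever driven objects can disassemble to get past each other, easy movement may simply mean that collisions have stopped working.

Your cells are groups of pixels with penalties on size, and no guarantee of connection. Any that seep through neighbours could have inflated speeds at high density, so their parameter sets may be labelled cooperative. The classifier could learn that defect and still score well, because the test data would contain it too.

Choose the 100 sets. In Potts models with persistent motion, speed can rise with density, probably because of fragmentation, and requiring connectivity can reverse the very slope that defines your label. Nobody has established which parameters are affected, and centroids won't show you.

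Use the snapshots to count connected components per cell, allowing for any periodic boundaries, and plot the fragmented fraction against density. Use the reruns to repeat each density series with ConnectivityConstraint and no other change, starting with sets where speed rises but persistence time doesn't. Check that isolated cells still migrate plausibly, and recalibrate where they don't. Assign the cooperative label only where intact cells still get faster with crowding.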